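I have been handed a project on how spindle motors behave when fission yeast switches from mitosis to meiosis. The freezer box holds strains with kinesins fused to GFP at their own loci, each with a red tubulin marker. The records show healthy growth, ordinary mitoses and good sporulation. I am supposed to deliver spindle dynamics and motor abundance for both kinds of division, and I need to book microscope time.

What do those records establish? None of them shows a meiosis I spindle. A fusion can suffice for mitosis yet behave like a partial mutant in meiosis I, and faulty spindles often still produce four spores. I should expect some loss of function there.

First I will list each mutant's defects, such as protrusions for Pkl1 and monopolar spindles for Cut7, so that I can score them directly. Then I need sessions for tagged and untagged motors in rich-medium mitosis, mating-medium mitosis and meiosis I. Vegetative cells on the mating pad will let me separate medium from division type.

I will take stacks every minute for three to four hours, through spindle breakdown, and compare duration, length, velocity and defects separately for assembly, metaphase and anaphase. Twenty cells should reveal large shifts, although twenty clean cells still allow a defect rate near 15%.

I will measure abundance only in phases that match the control, dividing background-subtracted GFP by tubulin. Dynamics in affected phases must come from untagged motors. Few constructs have been characterized this way, so each of mine needs its own check.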